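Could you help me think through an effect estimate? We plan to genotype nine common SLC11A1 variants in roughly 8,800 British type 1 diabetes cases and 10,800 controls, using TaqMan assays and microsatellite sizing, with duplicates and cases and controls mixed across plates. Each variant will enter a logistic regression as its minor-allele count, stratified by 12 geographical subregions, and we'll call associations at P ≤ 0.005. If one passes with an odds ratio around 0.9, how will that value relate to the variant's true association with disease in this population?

An odds ratio of 0.9 is a small signal. At a minor-allele frequency of 25%, it corresponds to a case-control difference of roughly two percentage points, so the laboratory steps deserve a look.

TaqMan probes can miscall poor DNA or miss an allele with a neighbouring variant, while microsatellite amplification adds stutter and can favour shorter alleles. Plate position, evaporation and reagent lots can also shift signals. However, mixing cases and controls across plates exposes both to the same conditions, and duplicates reveal inconsistent calls. Shared errors of around 1% would move the odds ratio only trivially towards one. Creating the whole effect would require a net differential error in about 2% of alleles, far more than expected from working assays with clean genotype clusters. Regional stratification likewise leaves little room for an ancestry difference of that size at a typical common variant.

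Selecting a result because it passes a threshold can exaggerate it. Here, for a 25% allele, the standard error of the log odds ratio is roughly 0.023, and P ≤ 0.005 requires an odds ratio of about 0.94 or lower. A true value of 0.9 lies about 4.5 standard errors from the null and would pass around 95% of the time, so selection adds little bias. Inflation would be more noticeable for an allele near 10% frequency that barely passed, but only nine variants are being tested.

The estimate should therefore be close to the true per-allele association in this population, with a rough 95% confidence interval of 0.86 to 0.94 at the frequency assumed above. It can be read as about 10% lower odds of type 1 diabetes per minor allele, whether the variant is itself causal or marks a linked one.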